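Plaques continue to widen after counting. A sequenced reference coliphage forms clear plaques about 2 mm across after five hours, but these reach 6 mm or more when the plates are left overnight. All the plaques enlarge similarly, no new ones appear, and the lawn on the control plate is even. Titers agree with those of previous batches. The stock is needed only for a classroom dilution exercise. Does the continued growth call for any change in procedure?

No, the growth is normal, and the stock is fine for the class. Some coliphages, T7 being the familiar example, keep spreading through a lawn even after the bacteria have stopped growing rapidly. Each plaque still represents one original infectious unit, so widening does not alter the titer. Uniform enlargement, no new plaques, an even control lawn and consistent titers give you no reason to repurify or test anything.

The only practical concern is that large plaques merge and become hard to count. If students can read their plates at about five hours, carry on as you are. If they return the next day or later, have someone move the plates to 4 °C once the plaques are clear, stored inverted in a bag. This greatly slows further growth. Let them warm briefly before the class so that condensation does not obscure the plaques.

If nobody can move the plates, try overnight incubation at room temperature or about 25 °C, testing one set beforehand because the effect depends on the phage and host. Alternatively, keep the usual overnight incubation and choose dilutions giving roughly 10 to 30 plaques per 90 mm plate. Those counts are less precise, so use duplicate plates or pool the class results. At 2 mm, about 30 to 150 plaques per plate are comfortable to count.

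Have students plate three consecutive tenfold dilutions around the expected countable one, so that a pipetting slip still leaves them something to read. Dotting each plaque on the underside of the dish prevents double counting, and a photograph at five hours provides a backup if the plates overgrow.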